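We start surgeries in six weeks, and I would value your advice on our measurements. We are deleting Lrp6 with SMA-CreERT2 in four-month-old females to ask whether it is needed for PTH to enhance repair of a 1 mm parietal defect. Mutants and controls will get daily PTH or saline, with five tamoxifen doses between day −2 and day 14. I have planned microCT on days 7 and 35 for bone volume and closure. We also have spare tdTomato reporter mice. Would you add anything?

I would make site-by-site histology your primary readout. Well over half of the new bone, around 60%, forms against the dura, where your driver is barely active. Pooled with that and the original skull, even a halving of targeted bone could escape detection.

1. Injure the spare reporters carrying your driver and give them all five doses. Prespecify the labeled sites as primary, expecting the outer surface and leading edge.
2. On day 35, collect skulls with periosteum and dura attached. Decalcify, section sagittally through the middle of the hole, and stain with hematoxylin and eosin.
3. Include 0.5 mm on either side, lengthening this for everyone if pilot sections require it.
4. Let the cement line, staining and collagen pattern define the old bone. Trace growth over its outer cortex, past its cut end and under its inner cortex, obtaining three means per mouse.
5. Test the genotype-by-treatment interaction at each site.

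A blunted PTH response at labeled sites would support your hypothesis. Use the dural side as an internal comparison, and report total new bone and your scans as secondary outcomes.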